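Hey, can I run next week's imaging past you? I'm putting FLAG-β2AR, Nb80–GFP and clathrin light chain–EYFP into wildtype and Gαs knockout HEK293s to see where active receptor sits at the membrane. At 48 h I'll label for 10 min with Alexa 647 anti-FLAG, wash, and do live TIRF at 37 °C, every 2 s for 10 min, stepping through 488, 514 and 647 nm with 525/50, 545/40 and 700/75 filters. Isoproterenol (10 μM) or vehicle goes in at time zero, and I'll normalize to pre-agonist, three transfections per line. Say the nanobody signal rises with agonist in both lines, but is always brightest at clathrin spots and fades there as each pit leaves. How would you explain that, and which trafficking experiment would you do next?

Let's draw the spectra before we draw a pathway. GFP emits at around 509 nm and EYFP at around 527 nm, so our 525/50 filter, passing 500 to 550 nm, collects both well. The 488 nm laser also excites EYFP at roughly a third or more of its peak efficiency. Stepping through the lasers doesn't help, because that one line excites both proteins. Our nanobody channel is therefore nanobody plus clathrin.

Is that leak big enough to matter? Each pit concentrates dozens of tagged light chains into one spot, while much of the nanobody is diffuse, so EYFP could easily dominate there. We would see spots that are always brightest at clathrin and fade as each pit leaves the evanescent field, in either genotype. Normalizing to pre-agonist won't remove a contribution that changes as pits come and go. Bleaching over 300 frames could dim things too, but it would give a gradual decline, not losses timed to individual departures.

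The overall rise with agonist may well be real, since Nb80 binds activated receptor without needing Gαs. However, any agonist-driven change in clathrin feeds into that number too. We also have reason to doubt binding in pits, because arrestin competes with Nb80 for the receptor's cytoplasmic face.

So our likeliest explanation for the spots is EYFP bleed-through, and we shouldn't build a trafficking experiment on them yet. Let's first image cells with receptor and clathrin–EYFP but no Nb80–GFP, using identical settings and agonist. I expect the same fading spots in the 488 channel. Then we switch to clathrin–mCherry, excited at 561 nm with a filter around 600/40, confirm separation with single-label cells, and repeat in both lines. Only if nanobody enrichment survives that would we block scission with dynamin K44A and ask whether it persists in stalled pits.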